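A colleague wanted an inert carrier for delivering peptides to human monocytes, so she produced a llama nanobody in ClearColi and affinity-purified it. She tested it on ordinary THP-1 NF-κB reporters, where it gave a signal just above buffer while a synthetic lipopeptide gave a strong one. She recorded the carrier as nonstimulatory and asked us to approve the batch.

Approval now could label a stimulatory batch as inert. Reporters that detect synthetic lipopeptides well may respond weakly to ClearColi contaminants, probably because they have too little CD14. She should mix the nanobody with washed polymyxin B resin, 200 µl per milligram, for 8 hours at room temperature. This can greatly reduce stimulation even without TLR4 activity, although experience across proteins is scant. She should then titrate treated and untreated nanobody at equal, remeasured concentrations on THP-1 reporters supplemented with CD14, TLR4 and MD2, looking for buffer-level signal at her delivery dose.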